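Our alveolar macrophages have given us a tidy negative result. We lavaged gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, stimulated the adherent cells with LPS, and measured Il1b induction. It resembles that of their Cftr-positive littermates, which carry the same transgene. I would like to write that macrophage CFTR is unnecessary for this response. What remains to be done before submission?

Results like these can arise when both groups still express CFTR. The supposedly intestinal human transgene is also expressed in this strain's macrophages, reportedly including alveolar ones, and your littermates share it. It may mask a defect, although that has not been demonstrated.

Hold the claim and repeat the lavage experiment with null mice lacking the transgene and their wild-type littermates. Test the recovered macrophages for both mouse and human CFTR RNA, and check protein with an antibody detecting both species. Interpret Il1b only once deficiency is confirmed.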